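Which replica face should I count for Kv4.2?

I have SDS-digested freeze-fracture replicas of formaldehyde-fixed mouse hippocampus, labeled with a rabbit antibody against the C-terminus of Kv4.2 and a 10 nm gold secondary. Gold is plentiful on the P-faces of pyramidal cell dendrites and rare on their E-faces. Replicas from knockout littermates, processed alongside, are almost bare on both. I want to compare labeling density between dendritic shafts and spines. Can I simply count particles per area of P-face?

Best answer: Yes, count on the P-face. It is the protoplasmic leaflet, where cytoplasmic epitopes normally label, and your gold is where it should be.

The choice of face takes more work when an antibody's immunogen and its labeling disagree. That happens with the Kv4.2 monoclonal K57/1, which was raised against the extracellular S1–S2 loop but labels the cytoplasmic side in aldehyde-fixed rodent amygdala. Someone who searched only E-faces with it could miss essentially all the signal.

Your antibody is directed against the C-terminus, which is intracellular. You have also looked at both faces, and the signal disappears in the knockout. Prediction and observation agree, so the ordinary procedure will do:

1. Sample shafts and spines systematically within the same layer, choosing them by morphology regardless of how much gold they carry.
2. Outline the exposed P-face of each profile and measure its area. Leave out cross-fractured cytoplasm, damaged patches and steeply sloping membrane, whose area is underestimated in projection. Take particular care over this with spines.
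3. Count the particles within each outline, applying one consistent rule to those on the boundary.
4. Calculate density as particle number divided by area in square micrometers.
5. Measure the same compartments on knockout P-faces and subtract their densities as background.
6. Obtain a shaft value and a spine value for each mouse, and compare them as pairs, with the animal as the unit of replication.

Report the result as gold particles per square micrometer of P-face, since a particle does not correspond to exactly one channel. If you include a schematic, draw both the epitope and the label on the cytoplasmic side. You can start counting on the replicas you already have.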